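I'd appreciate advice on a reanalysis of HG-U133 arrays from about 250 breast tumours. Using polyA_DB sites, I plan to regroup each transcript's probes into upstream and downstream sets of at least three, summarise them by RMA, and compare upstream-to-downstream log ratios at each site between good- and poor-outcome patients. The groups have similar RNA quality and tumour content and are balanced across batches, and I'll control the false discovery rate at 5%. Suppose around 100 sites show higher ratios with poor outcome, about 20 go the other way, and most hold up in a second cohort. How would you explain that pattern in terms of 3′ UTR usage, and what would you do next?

Upstream probes detect both isoforms, whereas downstream probes detect only the long one, so the ratio rises with the short isoform's share. Probe affinities also affect it, but the same probes measure every tumour, and those offsets largely cancel between groups. Noise from small probe sets mainly costs power. Without a real difference, you would expect few hits and little replication.

Degradation could shift many ratios together, but your matched RNA quality and balanced batches make that unlikely. A downstream set sitting at background could also make increased expression resemble shortening. That may affect individual sites, so check their intensities, but it is unlikely to explain the whole pattern.

I would read this as a predominant shift towards shorter 3′ UTRs in poor-outcome tumours, with lengthening in a minority of transcripts. Greater use of proximal polyadenylation sites is the likeliest cause, although differential isoform stability could contribute.

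Next, confirm leading sites by 3′-end sequencing or isoform-specific RT-qPCR, and look for lost microRNA sites and corresponding expression changes. Then test whether a fixed shortening score predicts outcome in independent patients beyond subtype, grade and proliferation, since proliferating cells tend to use shorter UTRs.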